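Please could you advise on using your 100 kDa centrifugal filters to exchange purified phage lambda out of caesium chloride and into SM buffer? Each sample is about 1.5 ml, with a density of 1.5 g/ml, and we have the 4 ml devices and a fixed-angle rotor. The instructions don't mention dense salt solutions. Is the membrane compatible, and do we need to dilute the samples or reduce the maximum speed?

I'd dilute before spinning. Regenerated cellulose and polyethersulfone generally tolerate aqueous caesium chloride, but speed ratings may assume lighter solutions. I'm not the manufacturer, so confirm your device's limits with them before spinning samples undiluted.

1. Rinse the device with SM buffer.
2. Gradually dilute each 1.5 ml sample to about 6 ml with SM, mixing gently over 15 to 30 minutes to limit osmotic shock. This brings the density to about 1.13 g/ml. Keep the usual 8 to 10 mM magnesium in the buffer, since lambda needs it.
3. Load in two portions, observing the fixed-angle fill limit, which may be below 4 ml. Balance by weight.
4. Spin at about 2,000 to 3,000 × g, within the device rating, checking every five minutes. Stop at about 0.5 ml, as overconcentration encourages aggregation.
5. Refill with SM and repeat four times, which should bring caesium chloride below 1 mM.
6. Recover by gentle pipetting, rinse the membrane with a little SM, and pool.

Try one sample first, titring the input, retentate and filtrate. If recovery is poor, dialyse the rest at 4 °C against two or three changes of a thousand volumes of SM, for at least an hour each. Dialysis is also the gentler choice if you don't need to concentrate them.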